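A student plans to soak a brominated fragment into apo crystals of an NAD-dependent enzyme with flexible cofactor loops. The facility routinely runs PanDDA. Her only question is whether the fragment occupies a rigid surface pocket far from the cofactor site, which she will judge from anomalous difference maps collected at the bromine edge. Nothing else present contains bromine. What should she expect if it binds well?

Comparing many samples with their average invites false positives, because incidental variation is flagged along with real change. In apo crystals, mobile cofactor loops can dominate PanDDA's output, which is why screens relying on that output are better run with saturating NAD.

To mislead her, though, loop motion would have to imitate the evidence she uses. PanDDA may well report loop events, but moving protein cannot create a strong bromine anomalous peak in a distant pocket.

She should expect such a peak in the pocket, with adjoining ordinary density for the rest of the fragment. The apo crystals can be used as planned.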